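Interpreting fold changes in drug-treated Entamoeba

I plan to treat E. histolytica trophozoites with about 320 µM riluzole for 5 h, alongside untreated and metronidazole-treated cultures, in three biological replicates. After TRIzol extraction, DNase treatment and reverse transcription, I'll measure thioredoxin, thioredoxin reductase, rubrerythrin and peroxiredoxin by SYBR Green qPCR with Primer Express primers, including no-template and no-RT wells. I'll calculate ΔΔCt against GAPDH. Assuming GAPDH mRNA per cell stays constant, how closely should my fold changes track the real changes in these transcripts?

A trophozoite in this experiment spends five hours responding to drug and then a few minutes being harvested. Once TRIzol lyses it, its RNA content is fixed. With GAPDH constant per cell, differences in cell number, extraction yield and RNA input largely cancel.

Harvesting could matter because these genes serve antioxidant defence, and a microaerophilic amoeba meets oxygen when its tube is opened and spun. However, a brief harvest on ice allows little transcription or decay, and the controls experience the same handling. Overwriting a five-hour response would probably require a prolonged warm, aerated wait. Stressed cells may also detach, so chilling and pelleting the whole culture avoids selecting only those that remain attached.

SYBR Green would also report primer dimers or unintended products, which would tend to compress differences. These transcripts are generally abundant, however, so the intended products should appear well before dimers do. A background arising seven cycles later represents roughly 1% of the signal, far too little to disguise a twofold change. The no-template wells check for dimers, the no-RT wells check for genomic DNA, and a melt curve would expose most unintended products.

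Unequal amplification efficiency introduces a modest scaling error. At 90% efficiency, a true twofold change reads as about 2.1-fold and a fourfold change as about 4.5-fold, provided GAPDH Ct values are similar across samples. A dilution series allows this to be corrected.

The fold changes should therefore track the real changes closely, roughly within 20 to 30%. Changes of twofold or more should be reliable in direction and approximate size, while those near 1.2-fold will be hard to resolve. The plan is sound as a measure of transcript abundance at five hours, with each value covering whichever gene copies its primers recognise.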